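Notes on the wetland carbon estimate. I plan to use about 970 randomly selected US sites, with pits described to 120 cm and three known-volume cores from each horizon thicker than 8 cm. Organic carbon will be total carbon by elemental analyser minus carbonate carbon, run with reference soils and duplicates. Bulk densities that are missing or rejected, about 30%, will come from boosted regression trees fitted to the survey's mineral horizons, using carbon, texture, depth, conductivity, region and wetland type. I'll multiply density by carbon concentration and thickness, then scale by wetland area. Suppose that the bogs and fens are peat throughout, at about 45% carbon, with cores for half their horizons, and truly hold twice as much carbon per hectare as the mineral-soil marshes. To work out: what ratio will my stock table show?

The stock in each horizon is proportional to its bulk density, so the ratio depends on what the model assigns to uncored peat. Peat at 45% carbon typically has a density of roughly 0.1 g/cm³. Over 120 cm, that gives about 540 tonnes of carbon per hectare, which would put the marshes at about 270.

The model, however, is trained only on mineral horizons, whose carbon content ends at roughly 12 to 20%. Regression trees do not continue a trend beyond their training range. Every value above the last carbon split is treated alike, so peat at 45% will receive the density of the most carbon-rich mineral soils, roughly 0.3 to 0.7 g/cm³. Wetland type cannot correct this, because no peat horizon contributes to the fit. Validation on held-out mineral horizons would look satisfactory, and the reference soils and duplicates check only the carbon analysis.

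Taking 0.5 g/cm³ as a central estimate, each imputed peat horizon receives five times its true carbon, since the inflated density is multiplied by the measured 45%. If the uncored horizons make up half the thickness, the cored half contributes 270 tonnes per hectare and the imputed half about 1,350, for a total near 1,620. The error would be smaller if the missing horizons were mostly thin, but even a quarter of the thickness would double the stock. Marsh estimates should remain close to 270, because their horizons resemble the training data.

The table will therefore show roughly 6 to 1, plausibly 4 to 8, instead of the true 2 to 1, and scaling by area will carry the excess into the national total. Missing peat densities should be filled from the cored peat horizons, using a separate model or means by depth and wetland type, and checked against held-out peat cores. That should bring the ratio back to about 2.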